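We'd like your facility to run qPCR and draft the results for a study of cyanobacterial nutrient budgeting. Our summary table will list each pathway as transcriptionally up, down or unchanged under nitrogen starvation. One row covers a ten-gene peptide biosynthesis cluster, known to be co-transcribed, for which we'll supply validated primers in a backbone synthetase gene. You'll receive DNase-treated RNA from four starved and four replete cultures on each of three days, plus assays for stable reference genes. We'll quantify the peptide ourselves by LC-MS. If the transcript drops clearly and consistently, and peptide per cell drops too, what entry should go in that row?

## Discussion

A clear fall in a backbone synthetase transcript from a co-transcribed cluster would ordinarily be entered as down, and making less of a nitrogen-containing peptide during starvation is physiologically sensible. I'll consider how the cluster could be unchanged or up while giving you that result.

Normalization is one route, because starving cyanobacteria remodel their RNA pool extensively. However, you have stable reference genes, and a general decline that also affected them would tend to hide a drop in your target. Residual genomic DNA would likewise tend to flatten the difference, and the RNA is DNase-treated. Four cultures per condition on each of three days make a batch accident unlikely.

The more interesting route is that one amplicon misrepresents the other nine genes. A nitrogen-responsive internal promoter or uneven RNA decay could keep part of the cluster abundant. Would anything in the design notice that? Stable references and DNase protect the measurement of one amplicon, and more cultures only measure that same stretch more precisely. Co-transcription shows that some messages span the genes, without showing that their levels move together under stress. Even the peptide cannot settle it, because losing one synthetase or running short of amino acids would lower it whatever the other genes did. Every planned check could pass while tailoring or transport transcripts stayed flat or rose.

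I can't tell whether that happens in your strain, but a bare "down" would assert that it doesn't. I would enter "backbone synthetase transcript down, peptide per cell down, other nine genes not measured."

To classify the whole pathway, we should run a separate amplicon in each of the ten genes on the same RNA, across all three days. The row can read "down" if they all fall. If they diverge, it should read "mixed", with each gene's direction given.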